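A depletion assay is meant to show how quickly liver enzymes metabolise a drug, by following its disappearance. Yet a greasy drug can also vanish without metabolism, possibly by sticking to surfaces, and this loss differs between enzyme preparations for unknown reasons.

Plant physiologists feed maize leaves labelled carbon dioxide to learn how much of their malate, a carbon carrier, serves photosynthesis. The share eventually labelled overstates it, probably because other malate pools slowly take up label too. In both cases, a total is credited to just one of its contributors.

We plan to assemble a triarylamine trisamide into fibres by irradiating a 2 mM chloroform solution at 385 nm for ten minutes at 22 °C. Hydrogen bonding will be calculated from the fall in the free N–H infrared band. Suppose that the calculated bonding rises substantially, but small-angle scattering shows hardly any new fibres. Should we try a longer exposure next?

Bonding here is inferred from a disappearance, and anything else that removes the signal will be counted with it. The free N–H band corresponds to the vanishing drug, and photo-oxidation supplies the second route of loss. A few percent of radical cations can alter the spectra of several times as many molecules, apparently by forming mixed-valence aggregates with neutral ones. Longer irradiation, like longer labelling of the leaf, could simply enlarge the unwanted contribution while seeming to improve assembly.

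The drug assay can be corrected by omitting the enzymes' cofactor. Omitting light, however, stops both processes, and subtracting the radical percentage misses the affected neutral molecules.

Try an irradiation time series next, beside a dark control of equal age and thermal history. If free N–H loss tracks the oxidised species' sharp band at 1566 cm⁻¹, oxidation may explain it. Do not count their broad 3200 cm⁻¹ band as bonded N–H. Report irradiated bonding as an upper bound, and claim assembly only if the stack bands at 3290 and 1655 cm⁻¹ outgrow the control and promptly measured scattering agrees.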